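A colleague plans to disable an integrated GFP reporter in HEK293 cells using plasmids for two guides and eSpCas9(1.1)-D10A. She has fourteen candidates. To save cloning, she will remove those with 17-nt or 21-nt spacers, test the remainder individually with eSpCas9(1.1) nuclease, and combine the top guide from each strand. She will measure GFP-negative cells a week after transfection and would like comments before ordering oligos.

I would remove both filters, because each can eliminate a useful guide. Poor cutters with eSpCas9(1.1) can make effective pairs with its D10A nickase. A weak 21-nt guide can be half of the top pair, and a 17-nt guide with only background nuclease activity can still support paired knockout. A strong partner might be compensating, but that explanation is untested.

The essential change is to make the selection on GFP loss from pairs with the nickase. Her nuclease run is still worthwhile, since efficient cutting identifies guides that are expressed and engage their targets. She should use those as partners for the weaker ones, choosing opposite strands, outward PAMs and gaps of up to about 100 bp. For pairs with a 17-nt member, she should screen and edit with Sniper-Cas9-D10A.

With total DNA matched, she should include non-targeting and working-pair controls, and retain a weak guide if its pair clearly surpasses its nuclease result and either nick alone. I recommend ordering all fourteen and using whichever pair ranks highest.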